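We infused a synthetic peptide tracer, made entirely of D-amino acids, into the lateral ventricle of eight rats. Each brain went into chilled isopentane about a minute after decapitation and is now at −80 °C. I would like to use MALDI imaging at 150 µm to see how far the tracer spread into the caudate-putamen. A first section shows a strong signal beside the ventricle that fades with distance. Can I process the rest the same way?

A MALDI peptide image records what was in the tissue at death, minus anything destroyed during handling, weighted by how well it ionizes locally. For endogenous enkephalins or dynorphins, the handling loss can be large. Peptidases work until the brain freezes and probably resume on thawing, which is why brains intended for those targets are heated to 95 °C while fresh.

Your tracer, however, contains only D-amino acids, so brain peptidases will not appreciably cleave it during preparation. Heating would offer it no useful protection. Your frozen brains are suitable, and you can carry on.

Cut sections at matched anatomical levels, thaw-mount and dry them, and apply matrix with the same settings throughout. Confirm the tracer peak against your synthetic stock, and check that it is missing from untreated brain. Acquire at 150 µm, apply root-mean-square normalization, and plot intensity against distance from the ventricular wall for each rat. You can read the fading signal as the tracer's relative spread, down to your detection limit.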